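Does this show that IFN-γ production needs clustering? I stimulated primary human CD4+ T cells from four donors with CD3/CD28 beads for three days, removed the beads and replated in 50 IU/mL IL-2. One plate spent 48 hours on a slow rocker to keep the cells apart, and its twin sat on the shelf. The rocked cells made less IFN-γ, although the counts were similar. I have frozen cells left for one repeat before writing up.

Use that repeat to stain surface CD25 and ICAM-1 at replating and at 48 hours. Expect both to be lower after rocking, despite prior stimulation, IL-2 and normal growth. Less activated cells may make less IFN-γ, so your comparison could exaggerate the direct role of clustering. For each donor, calculate log2(rocked/static) from median intensities across all live single cells. If the values are negative, report a combined effect of motion, contact and activation, then test contact by blocking LFA-1 in stationary wells. Evidence for this decrease is thin and labs disagree, so let your own staining decide.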